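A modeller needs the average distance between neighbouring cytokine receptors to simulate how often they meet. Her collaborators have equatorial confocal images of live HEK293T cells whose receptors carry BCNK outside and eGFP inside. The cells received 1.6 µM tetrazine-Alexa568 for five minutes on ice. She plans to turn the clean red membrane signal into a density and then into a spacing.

On living cells, tetrazine dye usually marks only a minority of BCNK sites. Labeling runs quickly for a minute or two and then slows more than tenfold, reaching roughly 20% at an exposed site under these conditions. The solution expression 1 − exp(−k[dye]t), which suggests half to complete labeling, misses this slowdown.

If the true density is ρ and the labeled fraction is f, the dye density is fρ. Randomly scattered receptors have a mean nearest-neighbour distance d = 1 / (2√ρ). Using dye density thus stretches d by 1 / √f, more than twofold when f is 0.2. Longer, warmer or stronger staining brings diminishing returns, and cells may suffer above about 1.6 µM. The calculation needs an independent count, which eGFP can provide.

1. Photons become molecule numbers only when brightness is known. Measure B = count rate / particle number for each fluorophore by solution fluorescence correlation spectroscopy at the imaging settings. Unquench the dye beforehand with a 500-fold excess of BCNK for 30 minutes.
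2. Counts must be proportional to molecules, so use photon-counting images of 15-40 cells taken below detector saturation.
3. Both colours must describe the same area, so give them one membrane mask.
4. Counts accumulate with time, so compute N = mean counts / (pixel dwell time × B) in each channel.
5. Some eGFP is dark, so divide its N by 0.8. With that corrected value, f = N(dye) / N(eGFP).
6. The membrane cuts the focus over an area πw₀z₀, set by the lateral and axial focal radii. Hence ρ = N(eGFP) / (πw₀z₀), from which d follows.
7. Confirm that f is independent of expression level and that cells lacking BCNK barely stain.

The 20% figure rests on narrow evidence, and findings elsewhere are mixed. Determine f for each site and ligand state before passing a spacing to the simulation.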